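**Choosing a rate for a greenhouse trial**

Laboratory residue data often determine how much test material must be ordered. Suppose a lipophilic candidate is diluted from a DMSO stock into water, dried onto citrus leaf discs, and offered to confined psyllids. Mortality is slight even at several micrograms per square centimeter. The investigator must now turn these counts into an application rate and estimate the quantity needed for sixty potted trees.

Scaling up these counts could overstate the requirement by orders of magnitude. Without surfactant, even a fully dissolved compound may barely act by contact, probably because it spreads and penetrates poorly on wax. First repeat the assay with 0.01% Tween-80 in every dose and control, holding DMSO near 0.1% and extending down to nanograms per square centimeter. Score intoxication and death separately at 24, 48 and 72 hours. Because evidence covers few compounds, check the benefit against a matched surfactant-free series. Choose pilot rates from the new curve, and keep that vehicle.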